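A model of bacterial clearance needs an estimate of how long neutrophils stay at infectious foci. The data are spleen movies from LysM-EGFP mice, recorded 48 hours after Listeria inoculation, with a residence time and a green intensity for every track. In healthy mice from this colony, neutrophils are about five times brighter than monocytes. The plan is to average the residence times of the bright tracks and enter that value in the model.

Brightness follows lysozyme promoter activity, which changes with activation and maturity. In established splenic listeriosis, expect neutrophil and monocyte histograms to largely overlap, with the fivefold ratio approaching one.

If a fraction p of bright tracks are neutrophils, their mean residence time is p × T(neutrophil) + (1 − p) × T(monocyte). When the histograms coincide, any threshold passes both types equally, so p is merely the neutrophil share of all tracks.

Report a pooled myelomonocytic residence time. A neutrophil parameter requires another label, or a depletion verified as selective with surface markers.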